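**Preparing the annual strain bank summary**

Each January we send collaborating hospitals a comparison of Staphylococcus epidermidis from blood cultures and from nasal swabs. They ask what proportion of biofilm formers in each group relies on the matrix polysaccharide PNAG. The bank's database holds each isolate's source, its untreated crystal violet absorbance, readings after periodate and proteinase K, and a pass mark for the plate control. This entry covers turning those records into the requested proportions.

These records come from biofilms grown in tryptic soy broth, washed, treated and stained. A high reading after periodate means only that biomass stayed attached. PNAG-dependent biofilms can stay attached, probably because oxidation leaves the backbone uncut, so counting periodate responders may understate either proportion even on plates that passed.

1. Regrow both groups under identical conditions, because matrix composition changes with growth. Exclude biofilms near background, where detachment is uninformative.
2. Treat washed replicate wells with 20 µg/ml dispersin B for 30 minutes at 30°C. This is the essential step, since cleaving PNAG directly tests whether the biofilm needs it.
3. Give parallel wells 100 µg/ml proteinase K in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C. This tests protein dependence, which can coexist with PNAG dependence.
4. Give others 10 mM sodium metaperiodate in 50 mM acetate, pH 4.5, for two hours at 37°C. Resistance varies among laboratories and is absent in some, so we check ours.
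5. Stain and calculate 100 × (1 − treated/control) with blank-corrected values and matched buffers, which account for washing losses. Call sensitivity against replicate variation and known PNAG-dependent and PNAG-independent strains.
6. Boil equal cell amounts in 0.5 M EDTA for five minutes, digest the supernatant with proteinase K, and dot blot with anti-PNAG antibody to verify production.
7. Count every dispersin B responder as PNAG-dependent, marking it mixed if protease also works. A positive blot alone shows presence without proving a structural role.
8. Flag blot-positive dispersin B responders that resist periodate, as the old records missed them. Where periodate works but dispersin B and the blot are negative, suspect another carbohydrate.
9. Divide each source's count by its biofilm formers tested. State how many responded to nothing, since these remain unresolved.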